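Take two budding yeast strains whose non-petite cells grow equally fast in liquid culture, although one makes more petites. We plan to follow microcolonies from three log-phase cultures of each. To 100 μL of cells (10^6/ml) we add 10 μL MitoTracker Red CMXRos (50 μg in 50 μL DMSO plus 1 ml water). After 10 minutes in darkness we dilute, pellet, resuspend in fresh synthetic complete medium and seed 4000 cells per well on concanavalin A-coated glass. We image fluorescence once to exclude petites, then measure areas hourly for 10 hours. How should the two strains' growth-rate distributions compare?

A cell leaving log phase first spends ten minutes in roughly 8 μM dye and 0.4% DMSO. The solvent is mild, but the dye is well above usual submicromolar staining levels. It concentrates in polarised mitochondria and binds thiols, so some survives washing and could impair respiration or sensitise the cell to light.

The cell is then diluted, briefly pelleted and settled on concanavalin A in fresh medium. Assuming the usual glucose, it ferments, receives only one fluorescence exposure, and dilutes the dye through several divisions. A short lag or modest slowing is plausible. To separate the strains, however, the dye would have to harm their non-petite cells differently, and petite frequency alone gives little reason to expect that. Unstained wells would show whether absolute rates or slow tails are affected.

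A respiring founder can also produce petite descendants after passing the screen. These usually form a small share of a microcolony, and the same losses already contribute to liquid growth, so only very frequent conversion would matter.

The filtered distributions should therefore largely overlap, with essentially the same central growth rate. The petite-prone strain should lose more microcolonies at the filter and retain, at most, a slightly heavier slow tail.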